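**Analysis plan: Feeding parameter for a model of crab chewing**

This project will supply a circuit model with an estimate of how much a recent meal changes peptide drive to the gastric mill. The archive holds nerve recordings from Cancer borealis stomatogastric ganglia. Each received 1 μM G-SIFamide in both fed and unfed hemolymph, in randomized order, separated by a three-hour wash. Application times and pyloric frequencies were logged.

Only each ganglion's first application of peptide in hemolymph will inform the parameter. That exposure largely prevents gastric mill activation for hours, so pooling both applications would shrink the estimated feeding difference despite randomization. Preserved pyloric acceleration will not qualify second applications for inclusion, since it persists in desensitized circuits.

Rhythmic segments will be identified by inferior cardiac bursts lasting at least one second, with pyloric interruptions and coordinated gastric activity. Strict lateral gastric/dorsal gastric alternation will not be required. The model will receive the between-group difference in rhythmic fraction, with uncertainty calculated across ganglia.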